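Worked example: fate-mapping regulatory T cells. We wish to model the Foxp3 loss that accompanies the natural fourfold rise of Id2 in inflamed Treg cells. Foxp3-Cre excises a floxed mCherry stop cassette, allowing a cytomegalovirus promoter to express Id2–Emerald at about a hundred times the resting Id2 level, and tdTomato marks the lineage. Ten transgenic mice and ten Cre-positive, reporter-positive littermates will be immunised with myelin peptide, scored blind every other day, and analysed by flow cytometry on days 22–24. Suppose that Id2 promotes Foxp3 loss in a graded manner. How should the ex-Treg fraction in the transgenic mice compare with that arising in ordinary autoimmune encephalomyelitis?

The ex-Treg fraction should be higher in the transgenic mice, probably substantially, and will overstate the Foxp3 loss caused by the natural rise in Id2.

The question is whether the transgene delivers a dose resembling that in inflammation. A hundredfold rise is about 25 times the natural fourfold one, and with a graded response that extra Id2 should drive more tdTomato-positive cells to become Foxp3-negative. The fraction will not be 25 times larger, because it has a ceiling and the response may flatten. Expression also begins as soon as Cre acts, so Treg cells throughout the animal are exposed long before immunisation. Any resulting loss of suppression could worsen inflammation and destabilise still more cells.

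The littermates show what happens in ordinary encephalomyelitis, and their comparison with the transgenics tests whether a large excess of Id2 can promote Foxp3 loss. Neither blinding nor lineage tracing makes that dose physiological. To model the natural process, induce roughly fourfold expression around disease onset, or reduce endogenous Id2 in Treg cells and ask whether fewer lose Foxp3.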